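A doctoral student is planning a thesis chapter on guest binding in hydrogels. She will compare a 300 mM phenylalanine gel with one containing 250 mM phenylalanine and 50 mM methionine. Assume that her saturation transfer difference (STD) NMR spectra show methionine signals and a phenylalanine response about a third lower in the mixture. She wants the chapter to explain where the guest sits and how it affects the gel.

Question 1. Can she write that methionine displaces phenylalanine?

She cannot yet. That reasoning suits ligands competing for a protein pocket. Phenylalanine gels lose gelator STD with amino acid additives regardless of whether their stiffness rises, falls or holds, and a guest showing STD may be entering the network.

Question 2. Which comparison matters most?

She needs a methionine-free gel at 250 mM phenylalanine. For it and the mixture, she should integrate dissolved phenylalanine against a coaxial standard and obtain initial STD slopes, STDmax × k, from STD(t) = STDmax[1 − exp(−kt)]. If the slopes lie within about 10%, she should attribute the fall to dilution or noise. A lower slope with extra dissolved gelator is a reason to test for softening. Without that extra gelator, net displacement is unlikely.

Question 3. What completes the chapter?

Carbon-13 cross-polarisation magic angle spinning of the wet gel detects rigid methionine. Broad guest peaks plus STD comparable to phenylalanine's support incorporation. She should look for separate crystals by powder diffraction and base every statement about stiffness on rheology.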